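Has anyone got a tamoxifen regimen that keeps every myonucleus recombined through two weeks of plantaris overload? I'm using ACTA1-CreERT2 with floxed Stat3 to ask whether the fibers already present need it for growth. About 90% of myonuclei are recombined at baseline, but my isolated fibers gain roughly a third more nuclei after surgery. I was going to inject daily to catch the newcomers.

Catching them changes your question. The ACTA1 promoter comes on during differentiation, so daily injections probably remove Stat3 from satellite cell progeny before they fuse. Poor growth could then originate in either population.

Give five daily doses ending a fortnight before surgery and none afterward. Validate the deletion in muscle that was never operated on, and measure what the newcomers bring back.

The share of myonuclei left unrecombined is about 1 − e × N0/N1, with e the starting efficiency, N0 the sham nuclei per fiber and N1 the overloaded count. Your figures give 1 − 0.9 × 0.75, or about a third. Follow up with in situ hybridization for intact Stat3 transcript within fibers. If it is plentiful, normal hypertrophy cannot show that Stat3 is dispensable. You could then add a separate, continuously dosed arm, interpreted as deletion in fibers plus differentiating progenitors, and a Pax7-CreERT2 comparison.

Reports conflict and the timing of deletion is unproven, so genotype sorted myogenic cells, including differentiating ones, 3–7 days after surgery. Tamoxifen-dependent recombination in your pretreated group calls for a longer wait.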